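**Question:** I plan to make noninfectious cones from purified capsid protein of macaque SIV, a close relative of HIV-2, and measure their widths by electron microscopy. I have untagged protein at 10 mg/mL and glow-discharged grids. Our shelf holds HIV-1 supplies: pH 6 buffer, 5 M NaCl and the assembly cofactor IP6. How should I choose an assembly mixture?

**Best answer:** Whatever salt you pick will outnumber your protein thousands of times, and at that excess even feeble interactions can govern a reaction. Some fluorescent enzyme assays fail this way: the solvent DMSO barely binds the molecular cage that holds their dye, but there is enough of it to evict the dye anyway.

Your salt might likewise interfere, leaving bare grids that you would blame on the protein. For SIV this is only a suspicion. HIV-2 capsid protein, though, can stay unassembled in up to 3 M NaCl with IP6, while 1 M glutamate works in minutes. Nobody knows why, and reports vary between labs.

So test 1 M potassium glutamate beside 1 M NaCl, each with 200 µM protein, 1 mM IP6 and 50 mM HEPES, for an hour at 37 °C. Start at pH 7.0, where HIV-2 gives cones and tubes, since the acidity used for HIV-1 gives it mostly spheres. Confirm ordered particles on grids before scaling up.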